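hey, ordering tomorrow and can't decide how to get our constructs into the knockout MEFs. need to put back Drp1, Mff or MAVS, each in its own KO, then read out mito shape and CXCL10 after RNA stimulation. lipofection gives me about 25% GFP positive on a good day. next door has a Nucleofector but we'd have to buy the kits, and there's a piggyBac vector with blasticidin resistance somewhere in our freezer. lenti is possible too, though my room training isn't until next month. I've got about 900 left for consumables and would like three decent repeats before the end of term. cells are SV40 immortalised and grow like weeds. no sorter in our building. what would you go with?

I'd go with piggyBac and make blasticidin-selected pools. Your 25% is plenty for selection, you don't need a sorter, and you should have cells in two to three weeks once the constructs are ready. You also avoid freshly transfected DNA, which can itself induce CXCL10.

For Mff, make both wild-type and S146A pools (check your isoform's numbering). Stable wild-type Mff in MEFs can get overphosphorylated at this AMPK site, so it may fix shape without restoring CXCL10. S146A supports signalling but is poor at fission and escapes AMPK control. Run wild-type Mff transiently too, against equal empty vector, stimulating at about 24 hours.

Check the freezer today for the separate transposase plasmid, and borrow or order it if it's missing. Spend the money on cloning, sequencing, blasticidin, lipid and your CXCL10 readout.

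1. Clone the three cDNAs and the mutant, allowing one to two weeks. Leave them untagged or tag the N-terminus, since Mff and MAVS have C-terminal anchors. Use a modest promoter such as PGK if possible, because excess MAVS signals spontaneously and excess Mff fragments mitochondria.
2. Meanwhile, run a kill curve on each KO at 2 to 20 µg/ml, choosing the lowest dose that kills everything within a week. This also reveals any existing resistance.
3. Transfect six-well cultures with about 2 µg transposon and 0.5 µg transposase per well. Make empty vector pools of each KO and its matching wild type too.
4. Start selection at 48 hours and continue for 7 to 10 days, alongside untransfected cells. Split often, as crowded MEFs select poorly.
5. Freeze early vials, blot against wild type (phosphorylated Mff runs slower), and check that unstimulated CXCL10 is low, especially in the MAVS pool. If expression is excessive, repeat with five to ten times less transposon.
6. After a few days off drug, run three repeats on separate passages. Start with 1 µg/ml transfected poly(I:C) and a lipid-only control, taking RNA at six hours or supernatant at about eight (later sampling can hide the Mff defect), with parallel coverslips for shape.

Allow six to seven weeks overall. If one KO won't give a pool, lenti is your fallback after training, so skip the Nucleofector kits. If term ends sooner, image GFP-positive transients now and treat their bulk CXCL10, compared with empty vector, as preliminary.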